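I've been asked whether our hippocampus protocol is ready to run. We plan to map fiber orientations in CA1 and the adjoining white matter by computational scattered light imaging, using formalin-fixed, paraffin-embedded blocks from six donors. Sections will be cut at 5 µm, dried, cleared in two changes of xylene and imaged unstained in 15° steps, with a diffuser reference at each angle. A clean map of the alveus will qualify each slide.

Uneven illumination would be most people's first objection, but the diffuser references take care of it. I'm less comfortable that we strip out the material surrounding the fibers and then judge quality on the strongest structure present. Scattering arises from differences in refractive index between an object and whatever is next to it. If those differences shrink, faint objects vanish first, while prominent ones go on looking fine.

The material here is paraffin, which probably adds contrast around fibers, including unmyelinated ones. The alveus is white matter and should stay measurable without it. CA1 is gray matter, whose orientations are lost in noise on dewaxed, unstained slides. Every slide could pass our check, and we might then report that CA1 lacks organized fibers. Adding a stain would win back only some of them.

So it isn't ready: the scan has to move ahead of the xylene, while the wax is in place and both tissue types can be read. I'll specify drying below the wax's melting point, no alcohols or solvent-based mountant, and careful cleaning of the bare glass. Exposure must be set on a waxed section and kept fixed through the rotation, since settings for stained slides may saturate.

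Because the support for this advantage is largely qualitative, I'll also change the acceptance test. CA1 itself must show clear peak pairs and coherent directions that repeat in the next section before any slide is dewaxed.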